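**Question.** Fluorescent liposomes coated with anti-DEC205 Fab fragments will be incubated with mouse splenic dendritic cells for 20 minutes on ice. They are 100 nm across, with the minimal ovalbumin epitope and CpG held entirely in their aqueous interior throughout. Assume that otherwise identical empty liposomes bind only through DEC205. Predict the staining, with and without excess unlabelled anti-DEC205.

**Model answer.** Fc-receptor binding by the liposomes can be dismissed, since Fab fragments have no Fc region.

A subtler issue is that the targeting reagent carries extra molecules, which can bring affinities of their own. Coupled directly to an antibody, this epitope binds dendritic cells even on ice, and CpG provides a further route. Receptor-negative cells then stain, and blockade is incomplete, which calls for cargo competition and perhaps a longer antigen.

Those routes require the cargo to touch the cell. Here a lipid bilayer separates them, so cells meet the same exterior as on empty liposomes. The ordinary prediction from receptor expression therefore holds. CD8α+ cells, which are rich in DEC205, should be bright, CD8α− cells should lie near background, and excess antibody should remove the specific staining.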